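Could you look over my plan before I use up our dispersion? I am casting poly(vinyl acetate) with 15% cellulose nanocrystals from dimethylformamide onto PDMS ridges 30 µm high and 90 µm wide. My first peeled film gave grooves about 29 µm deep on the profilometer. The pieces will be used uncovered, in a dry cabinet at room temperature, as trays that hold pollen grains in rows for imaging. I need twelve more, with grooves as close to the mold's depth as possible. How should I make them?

Keep casting, drying and peeling, because that route gives the deepest grooves and the closest copy of your mold.

There is a situation in which it disappoints. When this composite is soaked in water and thermally bonded to a cover, grooves made this way keep only about a quarter to a half of their depth. People making enclosed channels therefore heat-press the dried film on its mold first. Your trays stay uncovered, dry and at room temperature, so they never meet the treatment that causes the loss. Pressing would add a step and cost you a little of the depth you want.

I would make the batch as follows.

1. Clean the mold and inspect it for dust or torn ridges, since the film will copy those too.
2. Level the mold in a fume hood and pour the same volume of dispersion that you used for the first film, avoiding bubbles.
3. Dry it under vacuum at 60 °C for one week to remove the dimethylformamide.
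4. Let it cool, then ease the PDMS away slowly along the direction of the grooves. If a film is too brittle to release, soften it with a few water droplets and redry it under vacuum at 60 °C for 30 minutes.
5. Scan several grooves near the center and edges of each piece, after any redrying. Make sure the probe reaches the groove floor, and compare the depths with the 30 µm ridges.
6. Load pollen into one tray to check that the grains sit as you want, and store the remaining trays flat in the cabinet.

You can report the profilometer readings as the working depths, because you are measuring the trays in the state in which you will use them. Your first result of about 29 µm gives no reason to change the process.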